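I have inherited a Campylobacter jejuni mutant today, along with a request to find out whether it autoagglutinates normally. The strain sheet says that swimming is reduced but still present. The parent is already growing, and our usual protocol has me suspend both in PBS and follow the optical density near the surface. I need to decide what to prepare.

Since it still swims, I am looking for a partial defect, and PBS could hide that. Merely switching to broth could miss it too. I will make Mueller-Hinton broth with 0.002% Tween-20, start both strains at OD600 1.0, and compare the percentage of turbidity lost from the top after 24 hours of standing. At 48 hours the gap might be gone. The detergent may weaken adhesion, though that is untested and the recipe has only slim support. I will therefore keep PBS and plain broth tubes alongside and report all three.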